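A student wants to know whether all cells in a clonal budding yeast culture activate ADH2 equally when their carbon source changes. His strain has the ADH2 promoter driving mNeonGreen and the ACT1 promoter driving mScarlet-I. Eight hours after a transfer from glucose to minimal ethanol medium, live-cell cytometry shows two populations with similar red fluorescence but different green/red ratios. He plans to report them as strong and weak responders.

1. Which change matters most?

He should make mScarlet-I the ADH2 reporter, drop the red reference, revalidate induction, and divide red height by forward-scatter height in unbudded singlets.

2. Why might his two populations express ADH2 equally?

Glucose withdrawal strongly acidifies only some cells. Despite similar commonly quoted pKa values, mNeonGreen dims there while mScarlet-I stays bright, so pH alone can split the ratio.

3. Could constitutive mNeonGreen serve as his new denominator?

No. It would dim in the acidic cells, making them look like unusually strong responders.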